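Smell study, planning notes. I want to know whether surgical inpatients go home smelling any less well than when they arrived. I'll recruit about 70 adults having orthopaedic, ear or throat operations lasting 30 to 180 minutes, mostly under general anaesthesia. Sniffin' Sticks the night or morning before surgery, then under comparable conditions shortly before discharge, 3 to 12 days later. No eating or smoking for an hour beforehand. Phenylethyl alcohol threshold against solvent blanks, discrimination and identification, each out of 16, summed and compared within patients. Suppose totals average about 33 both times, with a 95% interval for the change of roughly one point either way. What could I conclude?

The retest interval varies fourfold, from 3 to 12 days, so patients will differ in how long they have had to recover and how well they remember the first session. Could that produce a misleadingly flat result? Unequal recovery time would matter if I were estimating function on a particular postoperative day. My question is how well people smell when they go home, so discharge is the right moment for each of them.

Memory would have to raise scores enough to cancel a real loss. It offers little help in picking a dilute odorant from blanks or finding the odd pen in a triplet, and without feedback, remembering an identification answer mostly means repeating it. Any practice gain should be small at either end of this range, whereas a noticeable change in an individual is conventionally about 5.5 points out of 48. Extra scatter from the varying interval is already included in the confidence interval.

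I could conclude that, on average, patients like these go home with no meaningful loss of smell. A mean of 33 lies in the normal range, which starts at about 31, and the data argue against an average fall in score of much more than one point. That leaves room for a brief dip just after surgery or an occasional affected individual. I'll keep testing at discharge and report the mean paired change, its interval and the spread of retest days.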